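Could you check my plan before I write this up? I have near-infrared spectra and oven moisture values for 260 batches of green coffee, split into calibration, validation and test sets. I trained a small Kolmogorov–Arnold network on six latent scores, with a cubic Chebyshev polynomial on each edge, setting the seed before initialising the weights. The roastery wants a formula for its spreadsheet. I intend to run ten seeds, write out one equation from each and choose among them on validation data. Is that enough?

Taking one equation per seed is the usual approach, and it falls short when B-spline edges must be converted into elementary functions. That conversion selects a function for each edge and fits its constants, so identical reruns can give very different formulas even when the network's score reproduces.

Your edges are Chebyshev polynomials. The trained network is already a formula, and writing it out involves no function selection or fitting. Go ahead with one equation per seed, because you have no conversion step to repeat.

Scale the six inputs to [−1, 1] using the training ranges, and have the spreadsheet clip and flag values outside them. Include the preprocessing and loadings that turn a spectrum into those inputs. Save the coefficients at full precision, and compare a few spreadsheet predictions with the network's to catch copying mistakes.

Choose the equation on validation data, and only then open the test set. Report its coefficients, seed and test score, together with the median and range across your ten seeds.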